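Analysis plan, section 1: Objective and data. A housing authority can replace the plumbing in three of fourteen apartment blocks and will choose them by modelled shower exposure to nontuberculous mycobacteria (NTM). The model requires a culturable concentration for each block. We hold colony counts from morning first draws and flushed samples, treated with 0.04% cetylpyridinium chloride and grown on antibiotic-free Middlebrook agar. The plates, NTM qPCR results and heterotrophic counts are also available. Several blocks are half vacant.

Section 2: Model inputs. Raw counts could misdirect the budget, because competitors surviving treatment can form over 90% of colonies from high-background water. We will therefore identify a random 10% or more of each sample's colonies by MALDI-TOF and enter presumptive CFU/L × (NTM isolates ÷ isolates analyzed). Fractions will never be shared between samples. High heterotrophic counts will signal doubtful selectivity. Agreement with qPCR will not count as confirmation, since stagnation can raise both populations. Blocks with low adjusted counts but high qPCR will be labelled as having compromised cultures and unresolved exposure.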